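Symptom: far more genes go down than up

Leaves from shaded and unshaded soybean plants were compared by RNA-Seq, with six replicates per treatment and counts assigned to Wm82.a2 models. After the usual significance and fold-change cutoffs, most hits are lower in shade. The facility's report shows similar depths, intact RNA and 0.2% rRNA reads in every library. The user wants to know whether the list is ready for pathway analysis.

The rRNA share is low and the same in all libraries, which settles the main concern about a lopsided list from this annotation. Wm82.a2 includes dozens of ribosomal DNA segments among its genes. When one treatment carries less rRNA, those models can pass the usual filters together and inflate its list of lower genes. They then need to be identified by sequence and counted apart.

Their expected fold change is roughly the between-group ratio of f/(1−f), where f is the rRNA fraction of reads. With f at 0.002 on both sides, the ratio is 1. Unequal carryover therefore does not explain this imbalance.

**Action:** Proceed with the existing list.

1. Keep the normalization and cutoffs already chosen, with one entry per locus.
2. Test the higher and lower genes separately for pathway enrichment, using all genes tested for differential expression as the background.
3. Correct the enrichment P values for multiple testing.
4. Report the excess of lower genes as part of the observed response to shade.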